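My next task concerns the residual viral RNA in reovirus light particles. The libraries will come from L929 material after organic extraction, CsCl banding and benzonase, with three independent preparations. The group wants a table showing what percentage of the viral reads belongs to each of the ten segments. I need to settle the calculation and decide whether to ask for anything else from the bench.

A hasty table would divide by all reads in the library and understate every segment's share. Host reads can account for about a quarter or more of a reovirus light-band library, so that would be a sizeable error. The requested denominator is viral reads.

Do those host reads call for an extra control? They would if I were asking which mouse transcripts the shells contain. Uninfected L929 cells purified this way give host reads at the same gradient position, so cargo candidates have to be judged against that mock. Here, though, a mouse read enters neither the top nor the bottom of my fraction. Whether it came from inside a shell or outside, it only costs me sequencing depth. The ordinary calculation is right.

First, I will trim adapters and low-quality ends, using the same settings for all three libraries.

Second, I will align against a combined reference containing the mouse genome, mouse rRNA and our strain's ten segments, so that host reads have somewhere appropriate to map.

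Third, I will count primary alignments assigned confidently to a single viral segment, counting each read pair once.

Fourth, I will calculate each segment's percentage as 100 times its count divided by the sum of all ten segment counts. The percentages must add up to 100 within each preparation.

Fifth, I will inspect coverage along each segment for isolated pile-ups and record the total viral count behind each column.

Finally, I will give the three values for each segment with their mean and range. I will put segment lengths beside them, since longer segments supply more fragments per molecule, and head the table "percentage of viral reads".

I need nothing more from the bench, and will run this on the three libraries as planned.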